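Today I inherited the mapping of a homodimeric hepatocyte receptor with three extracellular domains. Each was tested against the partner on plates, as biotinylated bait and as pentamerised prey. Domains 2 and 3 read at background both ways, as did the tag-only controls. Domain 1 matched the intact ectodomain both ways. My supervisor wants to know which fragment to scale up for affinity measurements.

Plate negatives would worry me if binding had vanished when the dimer was cut into domains, because the right domain can fail in both orientations and still bind by surface plasmon resonance. Here, though, domain 1 keeps the binding in both orientations, with clean controls. There is no lost activity to explain, and nobody is building dimers on the strength of blanks. I'll scale up domain 1 and confirm the hit as usual, comparing its KD with the intact ectodomain's using freshly gel-filtered monomeric partner.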